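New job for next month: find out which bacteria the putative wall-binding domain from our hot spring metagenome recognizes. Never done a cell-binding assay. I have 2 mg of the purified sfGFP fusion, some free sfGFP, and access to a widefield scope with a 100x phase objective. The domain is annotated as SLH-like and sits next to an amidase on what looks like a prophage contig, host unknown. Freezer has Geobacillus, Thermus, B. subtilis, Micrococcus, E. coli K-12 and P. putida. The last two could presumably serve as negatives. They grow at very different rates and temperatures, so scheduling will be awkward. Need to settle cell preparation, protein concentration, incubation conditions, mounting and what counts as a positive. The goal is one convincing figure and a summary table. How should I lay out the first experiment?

Screen all six as fixed cells, which solves the scheduling. Geobacillus is my bet, though Thermus is plausible. Don't assume E. coli and P. putida are negatives, since an SLH domain can label intact E. coli, possibly through LPS.

1. Harvest each at mid-log, fix in 2% formaldehyde for 20 minutes, wash and refrigerate.
2. For every species, compare intact cells with SDS-boiled, thoroughly washed aliquots. S-layers and outer membranes can hide ligands but may also carry them, so SDS or EDTA can erase binding.
3. Incubate 100 µl at OD600 1 with 1 µM fusion, 1 µM sfGFP or buffer in PBS/0.1% BSA for 30 minutes at room temperature.
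4. Wash twice, mount on 1% agarose pads and photograph phase and GFP at fixed settings.
5. Score positives as outlines at least threefold above sfGFP in three cultures, measuring 100 cells each. Binding only to intact cells still counts.

Show paired images, tabulate ratios for both preparations and confirm hits and negatives unfixed. If nothing binds, try unfixed cells at 55°C.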